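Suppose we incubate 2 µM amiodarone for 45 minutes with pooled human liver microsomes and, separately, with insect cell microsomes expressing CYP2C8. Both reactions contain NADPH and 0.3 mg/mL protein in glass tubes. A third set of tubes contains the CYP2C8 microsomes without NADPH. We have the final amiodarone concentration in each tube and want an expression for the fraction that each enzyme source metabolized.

The only tubes lacking NADPH contain insect cell membranes, so nothing measures how much of this very hydrophobic drug vanishes from liver microsomes without metabolism.

To see the consequence, express everything as a percentage of starting parent. Let B be background loss and M be NADPH-dependent depletion. Treating the losses as approximately additive gives two recoveries:

R(without) = 100 − B

R(with) = 100 − B − M

Within one preparation, subtraction cancels B. In measured amounts, this becomes:

M = 100 × (parent without NADPH − parent with NADPH) / starting parent

Across preparations, an extra term survives:

R(insect, without) − R(liver, with) = M(liver) + [B(liver) − B(insect)]

The bracket can reach tens of percentage points despite glass and matched protein. When positive, it produces apparent turnover even if M is zero. When negative, it conceals metabolism. Evidence across drugs is too sparse to predict it, so our data permit no estimate, however tentative. We report liver parent recovery and call the fraction metabolized undetermined.

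The algebra dictates the repeat. Run both preparations with and without NADPH, sharing controls only once their recoveries prove equal. Add a microsome-free blank, plus non-expressing insect microsomes with NADPH to reveal host activity. Minimize plastic and extract identically. Measure parent at zero and every later sampling time against the amount added, reporting measured and nominal concentrations.

Because M is a difference, it inherits scatter from both measurements and is unresolved if it lies within that scatter. When scatter or B rivals M, use products instead:

Percent conversion = 100 × summed background-corrected moles of metabolites / starting moles of parent

Calibrate with authentic standards and check the amiodarone for metabolite impurities. Missed or adsorbed products make this a lower bound. Conversion should roughly equal M, and any large shortfall is reported as unexplained loss. Finally, since preparations can plateau at different times, sample early and compare rates only while product accumulates linearly.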